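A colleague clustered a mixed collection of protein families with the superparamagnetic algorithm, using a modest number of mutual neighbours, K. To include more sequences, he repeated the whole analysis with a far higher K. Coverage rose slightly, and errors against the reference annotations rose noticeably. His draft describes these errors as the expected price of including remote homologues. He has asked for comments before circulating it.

A higher neighbour limit adds edges to sequences that were already clustered, as well as to those left out. Their assignments can worsen, probably because the links cross family boundaries. They can supply most of the added errors even when the remote homologues are largely placed correctly.

The draft's totals therefore cannot support its explanation. Please match sequences between runs and report three terms: the error change among shared sequences, errors among gained sequences, and former errors among lost sequences. Add the first two and subtract the third. This breakdown has not been widely measured, so let your own data settle it.

If the shared sequences deteriorated, much of that price is avoidable. Start at K=2 and fix the membership of clusters that melt without splitting into sizeable subclusters. Reduce each to its most central member, then cluster those with the unassigned sequences at K=6. Continue likewise through 20, 64 and all neighbours. Check coverage and error against fixed-K runs each round, remembering that early mistakes are preserved too.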